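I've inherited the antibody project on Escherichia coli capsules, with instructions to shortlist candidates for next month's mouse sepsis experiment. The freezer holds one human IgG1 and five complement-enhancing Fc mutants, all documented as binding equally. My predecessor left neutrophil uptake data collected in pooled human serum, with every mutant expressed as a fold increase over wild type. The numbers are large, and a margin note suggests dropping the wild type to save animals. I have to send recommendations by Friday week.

What will these antibodies meet in the animals? Mouse complement, which nobody has tested. A wild type this quiet in human serum could still opsonize in mouse serum and protect, so I can't drop it. I only know of thin pneumococcal evidence for that, which is a reason to look for myself.

I'll get serum from our recipient strain and use it at 2.5% with the usual human neutrophils, going higher only if my positive control barely clears background. Beside it goes 2.5% IgG/IgM-depleted human serum. All six antibodies get twofold dilutions from 8 µg/mL. The mouse serum needs its own heated control for each antibody (56°C, 30 minutes), as does the human, plus blanks without antibody and an irrelevant IgG1.

I must keep raw fluorescence, since normalizing would hide the wild type improving. Within each serum I'll take wild-type concentration over mutant concentration at matched uptake, then shortlist from the mouse curves, preferring mutants active in both.

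The wild type stays in the animal design, at the mutant's dose and three times that.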